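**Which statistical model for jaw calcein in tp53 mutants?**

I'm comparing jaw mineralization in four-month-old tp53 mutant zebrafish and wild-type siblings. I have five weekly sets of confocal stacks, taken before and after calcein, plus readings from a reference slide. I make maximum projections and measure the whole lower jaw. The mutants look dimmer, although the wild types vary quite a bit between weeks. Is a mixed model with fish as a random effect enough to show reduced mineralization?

The model is reasonable, but your projections merge bone with stained skin. Each side of the jaw has a disc and a row of breeding tubercles, and their dead keratinized tips soak up calcein. Loss of p53 reduces these structures, so your mutants could look dimmer with perfectly normal bone.

Tubercles could explain the variable wild types as well. The tips can slough off within a day, notably after spawning, and the site won't stain for another 7–14 days. Neither a random effect nor a prestain subtraction separates that from mineralization.

Go back to the raw stacks and reslice them in XZ and YZ. Look for hollow cones at the surface, with the dentary deeper down. **Mask out the epidermis before you project.** Do it stack by stack, as skin thickness isn't uniform, and don't rely on an intensity threshold, because both tissues can be bright. Then pick the same anatomical stretch of dentary in every fish, ideally one with no cones shading it.

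Work out F = (mean bone − mean background) / mean slide intensity. Poststain F minus prestain F is what goes into your model.

For future sessions, mount the anesthetized fish ventral side up and map tubercles in both sexes with reflected light and fluorescence, adding a lateral view. Scan from the surface into bone with unchanged settings, roughly one Airy unit and a reflection channel. Wherever you have only flat images, cut out every location that had tubercles on any date, even if unlabeled, along with its halo. Keep your background sample outside that zone too.

To check the result, plot bone values against tubercle fluorescence and spawning dates. Be suspicious if they move together, if one side suddenly dims, or if a dip reverses in a week or two.

I can't tell you how much of your difference will survive, because the tubercles' contribution hasn't been quantified and this fix is reasoned from anatomy. Run a few fish both masked and unmasked, inspect endpoint cryosections, and back up any bone phenotype with micro-CT or histology.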